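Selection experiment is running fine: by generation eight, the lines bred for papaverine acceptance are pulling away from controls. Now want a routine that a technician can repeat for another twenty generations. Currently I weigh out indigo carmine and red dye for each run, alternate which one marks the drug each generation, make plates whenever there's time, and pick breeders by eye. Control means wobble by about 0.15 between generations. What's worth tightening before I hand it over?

First, stop alternating dyes. Papaverine can make indigo carmine less visible over time, so the flies you want can look unfed or pass as avoiders. Always put red (sulforhodamine B, 0.5 mg/mL) with papaverine and indigo carmine (0.25 mg/mL) in plain sucrose. Alternate positions, and measure dye preference on drug-free plates. Use frozen, light-protected, single-use dye aliquots, since indigo carmine also fades in solution.

To see whether this contributes to your wobble, plot control means by drug color. Blue-drug generations may overstate avoidance, so judge progress from the red ones.

Next, pour plates at a fixed, short interval before testing, and standardize fly age, rearing density, starvation and start time. Give the technician a photographic scoring card and have them randomly pick a fixed number of qualifying breeders per line, say 30 virgin females and 30 males, with equal numbers for controls.

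Track each line against its same-day controls, since some wobble is just sampling noise. Run one generation together, and always keep the previous one as backup.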